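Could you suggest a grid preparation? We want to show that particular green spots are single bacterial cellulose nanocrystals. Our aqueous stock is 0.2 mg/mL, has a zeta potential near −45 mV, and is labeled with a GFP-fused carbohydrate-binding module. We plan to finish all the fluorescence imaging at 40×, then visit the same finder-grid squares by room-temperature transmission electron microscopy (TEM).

Most people would ask about the electron beam destroying GFP, but your fluorescence pictures will all be taken before the beam touches it.

I would look instead at the interval between instruments, when the specimen has to lose its water. Wherever small objects lie loose in an evaporating liquid, flow and surface tension carry them along and press them together. The support keeps its landmarks while the things on it rearrange.

Your crystals do this despite their charge, which keeps them apart in suspension but does not protect them through drying. You could return to exactly the right square, find a clump, and conclude that a spot was an aggregate when it had really been one crystal. Nor can you simply dry the grid first, since that sharply weakens the GFP signal.

Immobilize the crystals in about 1% gelatin before taking either image. They then stay dispersed, bright and in position, and TEM can still see them. Dilute your stock a hundredfold to 0.002 mg/mL and mix about 50 µL with an equal mass of 2% gelatin. Give it 15 minutes at 45 °C and cool to room temperature. Put 5 µL on a Formvar/carbon finder grid, wait 2 minutes, and blot. Image straight away, choosing spots clear of the bars. Transfer the grid when dry, with no rinse or stain, and call a spot a single crystal only when TEM shows one there and the surrounding pattern matches.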